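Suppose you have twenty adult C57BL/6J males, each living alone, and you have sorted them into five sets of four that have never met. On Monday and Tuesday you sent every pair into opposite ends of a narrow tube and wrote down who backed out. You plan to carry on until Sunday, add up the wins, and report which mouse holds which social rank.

Sunday's table could give the title of dominant to a mouse who was merely lucky. Strangers meeting only in a tube tend to keep swapping places all week, probably because a brief shove involves too little territory to establish a relationship.

So give them territorial experience first. Using males matched for age and weight, let every pair meet once in each partner's home cage, for 30 to 60 minutes under dim red light. That makes twelve encounters per set, over about six days.

Time their fleeing, avoidance, curling up and upright fending, and divide each animal's total by the pair's total. The larger that share, the lower his likely rank. Don't rely on attacks or small weight differences to tell you.

Then run two tube round robins daily for at least seven days, reversing the order in the second. Accept ranks once they hold for four round robins and winners repeat more than coin flips would. Results differ between laboratories, so count the reversals in your own mice.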